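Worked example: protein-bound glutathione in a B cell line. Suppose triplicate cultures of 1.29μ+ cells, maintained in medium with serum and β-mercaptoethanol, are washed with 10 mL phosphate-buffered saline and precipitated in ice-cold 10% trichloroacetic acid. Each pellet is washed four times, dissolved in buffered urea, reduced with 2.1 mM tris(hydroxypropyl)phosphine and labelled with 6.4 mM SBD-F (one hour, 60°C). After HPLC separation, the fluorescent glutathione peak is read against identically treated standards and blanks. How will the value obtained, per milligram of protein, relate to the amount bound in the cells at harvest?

Your detector sees any thiol that forms a fluorescent SBD adduct, so β-mercaptoethanol deserves a thought. It is normally present at only about 50 μM, and the saline and pellet washes remove nearly all of it. Any that was disulfide-bound to protein will be released and labelled, but its adduct differs from glutathione's and should elute separately.

Free glutathione matters more, because it gives exactly the same peak and may be roughly a hundred times more abundant. If nothing were protein-bound, this carryover is what you would see. However, even tenfold removal at each of four washes leaves only about 1% of the bound signal. Cold acid also suppresses thiol exchange while the two pools are together.

Signal could be hidden if protein thiols exhausted the reagents, but at around 1 mg/mL protein they amount to a few tenths of a millimolar, well below both reductant and label. The phosphine is compatible with SBD-F, and your identically treated standards account for labelling yield.

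Your value should therefore closely approximate the glutathione disulfide-bound to protein at harvest, with one SBD-glutathione per bound glutathione. Normalize to protein in the redissolved pellet so that washing losses cancel.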